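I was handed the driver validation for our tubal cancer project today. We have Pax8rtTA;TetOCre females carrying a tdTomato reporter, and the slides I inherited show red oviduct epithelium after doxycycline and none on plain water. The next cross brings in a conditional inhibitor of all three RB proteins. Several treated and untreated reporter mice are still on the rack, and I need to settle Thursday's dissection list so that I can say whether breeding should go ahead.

I should take the thymus, above all from untreated mice. This driver can recombine in thymic epithelium without doxycycline while the oviduct stays dark, and RB family inhibition there can cause fatal overgrowth. My list must therefore cover where the mutation would hurt, as well as the Pax8 organs. I will co-stain sections for keratin and count the red fraction of epithelial cells. Evidence is sparse, so our own colony must answer this. If I find labeling, I will pilot the real genotype on and off doxycycline, checking breathing and thymus size.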